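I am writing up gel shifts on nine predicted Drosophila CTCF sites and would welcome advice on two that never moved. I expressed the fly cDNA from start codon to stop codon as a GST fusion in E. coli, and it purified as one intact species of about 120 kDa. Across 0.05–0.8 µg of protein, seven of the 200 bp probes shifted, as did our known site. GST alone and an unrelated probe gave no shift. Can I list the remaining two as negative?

Yes, you can. A missing shift is inconclusive when the protein consists only of the eleven zinc fingers, since that fragment can overlook sites that complete fly CTCF binds. Your fusion covers the whole coding sequence and is intact, so that concern does not apply. Read the gels in the usual way and finish as follows.

1. Look over the free probe in the two negative series. Each should form a clean band of the expected size, with a signal comparable to the other probes. This is the routine check that a shift would have been visible.

2. Present the known site beside them over the same protein range. Its shift establishes that the preparation was active under your conditions.

3. Show the GST and unrelated-probe lanes as well. They argue against the tag or indiscriminate DNA binding as explanations for your positives.

4. State the amounts tested. Picomoles equal nanograms divided by mass in kDa, so 50–800 ng of your fusion is about 0.4–6.7 pmol. Give the reaction volume, buffer and competitor concentration so that others can repeat the experiment.

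5. Score seven candidates as bound and two as showing no detectable binding under these conditions. A motif match is only a prediction, and there is nothing suspicious about some predictions failing. You need no additional protein construct to support these calls.

6. If the specificity of any positive remains doubtful, mutate its motif and check that the shift weakens or disappears.

7. Keep the conclusion to direct binding in vitro. If the paper also needs to say which sites are occupied in cells, test that by chromatin immunoprecipitation, because even a strong site may be empty there.

With the routine probe check done, the table can go into your manuscript as you proposed.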